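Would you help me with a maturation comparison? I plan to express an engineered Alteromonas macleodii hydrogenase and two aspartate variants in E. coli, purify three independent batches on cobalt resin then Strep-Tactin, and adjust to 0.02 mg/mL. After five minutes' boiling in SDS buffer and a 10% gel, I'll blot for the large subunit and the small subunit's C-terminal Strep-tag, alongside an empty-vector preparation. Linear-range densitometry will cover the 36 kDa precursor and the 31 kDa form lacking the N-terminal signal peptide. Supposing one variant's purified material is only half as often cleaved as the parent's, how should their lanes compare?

The Strep-tag sits at the C-terminus, far from the cleavage site, so both forms carry one identical epitope. Unequal antibody binding would require different access to it, which boiling in SDS essentially removes. Cross-reacting proteins should be scarce after two affinity steps, and your empty-vector lane would reveal them. The band ratio is therefore a fair measure of processing.

At equal loading, expect the variant's 31 kDa band to be about half as strong as the parent's, with correspondingly more at 36 kDa. For example, a parent at 80:20 cleaved to precursor would put the variant at 40:60. Total small-subunit signal and the large-subunit bands should look similar between lanes.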